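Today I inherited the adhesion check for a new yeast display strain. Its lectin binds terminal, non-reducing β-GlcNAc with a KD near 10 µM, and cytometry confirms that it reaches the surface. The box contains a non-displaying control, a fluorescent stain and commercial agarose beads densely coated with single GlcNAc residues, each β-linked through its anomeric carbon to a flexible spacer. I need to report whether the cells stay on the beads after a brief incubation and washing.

Do these beads need any preparation beyond rinsing? Lectins like this can give false negatives on untreated chitin, where long chains apparently leave too few exposed ends for a cell to make multiple contacts. Partial chitinase digestion is the remedy there. My beads, however, carry closely spaced single sugars on spacers, each already presented as a non-reducing terminus. There are no chitin chains to cut. I will rinse off the storage liquid, incubate each stained strain with the beads, wash them equally and compare the attached fractions as usual.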